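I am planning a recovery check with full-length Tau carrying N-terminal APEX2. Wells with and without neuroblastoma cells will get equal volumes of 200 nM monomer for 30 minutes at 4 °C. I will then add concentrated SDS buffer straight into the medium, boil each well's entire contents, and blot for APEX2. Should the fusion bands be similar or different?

An extension on a protein's end can change what it does. In yeast, even a short detection tag can let an overproduced protein rescue a defect that the normal version cannot, by an unknown mechanism. Your design has its own known problem: N-terminal APEX2 can stop Tau binding cells despite intact heparin-binding repeats, probably by concealing a binding region.

That may well happen in your wells, but it changes a reading only when bound protein is separated from unbound. You are harvesting cells and medium together. Any molecule that fails to attach still enters the sample, so the total is the same however well the fusion binds.

Expect similar bands if recovery is good. Go ahead with this construct, load equal fractions of each well, and compare the full-length bands as usual.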